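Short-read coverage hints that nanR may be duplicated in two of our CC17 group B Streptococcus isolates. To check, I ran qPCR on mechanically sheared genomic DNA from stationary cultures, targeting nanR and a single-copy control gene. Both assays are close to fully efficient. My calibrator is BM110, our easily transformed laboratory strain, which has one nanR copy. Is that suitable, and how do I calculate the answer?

Your template is genomic DNA, so transcription does not enter this measurement. BM110 would be a poor stand-in for CC17 nanR RNA levels. It transforms readily because it is missing SagCOH1II, the restriction-modification system whose methylation elevates nanR expression in about nine-tenths of the lineage. That methylation neither changes gene copy number nor prevents ordinary PCR.

Keep BM110. For each strain, subtract the control Cq from the nanR Cq, then subtract BM110's difference to obtain ΔΔCq. Copy number equals 2^(−ΔΔCq). Values near two across independent DNA preparations support a duplication.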